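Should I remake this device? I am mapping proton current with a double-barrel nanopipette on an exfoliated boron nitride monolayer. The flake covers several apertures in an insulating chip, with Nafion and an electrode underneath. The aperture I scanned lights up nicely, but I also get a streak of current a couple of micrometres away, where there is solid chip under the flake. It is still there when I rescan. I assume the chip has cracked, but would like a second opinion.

Keep it until you have compared that streak with the topography. An intact chip blocks protons from going straight down, but a wrinkle in the flake leaves a tunnel above the chip. If the tunnel reaches an aperture, protons that cross the monolayer can continue sideways to the Nafion, probably in trapped water. Position over solid chip therefore does not prove a crack.

1. Confirm that the flake is a monolayer at the streak. Expect nothing detectable through four layers. Weaker signals through two or three are plausible but untested.
2. Take AFM height and adhesion maps with the Nafion already applied, because coating creates wrinkles. Look for ridges a few nanometres tall and tens of nanometres across. Cover the surrounding apertures too, since the streak could be fed by one you never scanned.
3. Choose your blank on flat, supported crystal, clear of ridges and rims. It should be at the noise floor, on the order of 10 fA.
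4. Use settled currents, such as the final 100 ms of a 500 ms dwell. Check the barrel-to-barrel current to confirm that bright and dark pixels wet similarly.
5. Overlay current on topography. This is the deciding step. If the streak follows a ridge that reaches any aperture, channel transport is a good explanation. The streak will look about as wide as your meniscus, so the widths need not match. If there is no connection, investigate leakage or damage.
6. Make separate histograms of log current for flat support, supported wrinkles, and the wrinkled, rim and featureless parts of the aperture.
7. Verify that bare Nafion gives much more current and thick boron nitride gives none.

Observations of this route are few and limited to monolayer boron nitride. The water is inferred, and no typical range or current is established, so rely on your overlay to judge it.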